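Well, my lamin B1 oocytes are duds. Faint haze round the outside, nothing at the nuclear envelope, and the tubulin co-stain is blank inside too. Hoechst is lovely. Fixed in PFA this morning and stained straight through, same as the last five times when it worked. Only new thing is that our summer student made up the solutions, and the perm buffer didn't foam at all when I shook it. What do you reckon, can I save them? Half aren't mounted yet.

Yes, the unmounted ones are very likely saveable. No foam suggests the Triton was left out or badly underdosed, which fits: Hoechst enters without detergent, but antibodies can't.

1. Make fresh 0.5% Triton X-100 in PBS, or your usual strength, and check that it dissolves fully and foams. Remake the block and wash too.
2. Rinse the oocytes and permeabilise for 20 minutes at room temperature. They don't need refixing.
3. Block for 30 to 60 minutes.
4. Repeat both primaries at the usual dilutions, ideally overnight at 4 °C, since the first lot never reached their targets.
5. Wash three times for 10 minutes, add secondaries for an hour, wash again, then add Hoechst and mount.

If tubulin and the lamin ring return, you have your answer, though some surface haze may remain. If both stay blank, start a new batch with fresh PFA and check the PBS and secondaries.

The mounted half is worth trying if the mountant is non-setting. Flood the coverslip edge with PBS, ease it off, wash the oocytes well and run them in a separate well. I'd leave any that have set hard.

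Ask the student to walk you through the recipe, and make a 10% Triton stock together, as it's much easier to pipette than neat detergent.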